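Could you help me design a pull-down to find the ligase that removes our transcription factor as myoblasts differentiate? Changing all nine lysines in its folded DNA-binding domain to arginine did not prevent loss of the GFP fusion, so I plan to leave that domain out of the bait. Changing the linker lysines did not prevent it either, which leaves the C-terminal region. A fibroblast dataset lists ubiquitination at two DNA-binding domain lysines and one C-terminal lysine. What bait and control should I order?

Keep the bait full length until you have located the site. Your nine-substitution mutant could vanish even if one of those changes alone protects the protein. The others might, for example, send it down another disposal route. A C-terminal bait could therefore omit the region you need. How often this happens is unknown, but four constructs will test your best candidates.

1. Change each of the three reported lysines to arginine separately, and also make the triple mutant.
2. Compare their brightness, and that of the nine-site mutant, with wild type before differentiation. Loss of an already dim protein says little, although normal brightness does not validate a negative.
3. Count the fraction of stage-matched cells keeping GFP in several independent lines.
4. If the triple persists, compare the suspected single with the other two combined. If nothing persists, try other small combinations.

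Then use full-length wild type as bait, with a tag-only control. Include the stabilized mutant when testing whether candidate ligases drive degradation. It is unsuitable as a nonbinding control, since a ligase may still dock on it.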